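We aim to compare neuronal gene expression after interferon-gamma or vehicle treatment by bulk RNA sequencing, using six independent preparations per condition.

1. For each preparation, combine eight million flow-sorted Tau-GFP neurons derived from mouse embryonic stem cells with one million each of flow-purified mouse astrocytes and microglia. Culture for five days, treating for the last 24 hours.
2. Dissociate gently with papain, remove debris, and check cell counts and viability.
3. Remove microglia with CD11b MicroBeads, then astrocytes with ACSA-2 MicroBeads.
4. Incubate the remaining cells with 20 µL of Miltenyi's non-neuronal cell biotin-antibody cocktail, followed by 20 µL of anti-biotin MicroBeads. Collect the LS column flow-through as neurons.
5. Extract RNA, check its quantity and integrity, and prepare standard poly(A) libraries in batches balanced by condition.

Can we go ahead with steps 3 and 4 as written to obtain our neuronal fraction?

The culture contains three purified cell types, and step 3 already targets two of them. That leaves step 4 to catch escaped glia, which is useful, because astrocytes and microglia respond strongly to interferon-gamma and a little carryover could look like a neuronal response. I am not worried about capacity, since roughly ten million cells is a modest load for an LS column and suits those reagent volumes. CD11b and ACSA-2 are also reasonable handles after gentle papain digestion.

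Could anything besides neurons reach the flow-through in quantity? Negative selection collects whatever goes unlabeled, so the answer depends on what went into the dish. With dissociated adult brain, I would check for escaping endothelial cells and oligodendrocytes, although laboratories differ in how much carryover they get. With an unsorted stem cell differentiation, I would worry about progenitors and undifferentiated cells. Here, however, the neurons were sorted for Tau-GFP and both glial populations were flow-purified, so there is no meaningful source of those contaminants. The only unwanted cells are mouse astrocytes and microglia, and each meets its own beads followed by a cocktail designed to remove it while sparing mouse neurons.

Some cells will be lost on the columns, but even modest recovery from eight million neurons should supply standard poly(A) libraries, and step 5 already checks the RNA.

Go ahead with steps 3 and 4 as written. As a routine record of purity in both conditions, note the GFP-positive share in a small aliquot of each final fraction.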